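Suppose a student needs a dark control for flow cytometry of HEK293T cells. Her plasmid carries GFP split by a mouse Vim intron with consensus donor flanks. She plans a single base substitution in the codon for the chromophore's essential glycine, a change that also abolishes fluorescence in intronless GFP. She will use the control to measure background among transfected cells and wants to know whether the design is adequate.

**1. When does a one-base control fail in this kind of plasmid?**

It fails when the change is in either of the two splice donor bases and the flanks are consensus. Those cells still fluoresce, so a donor-based control needs both bases changed.

**2. Does her control depend on stopping splicing?**

No. Her substitution destroys the chromophore, so even perfectly spliced messages encode a dark protein.

**3. What should she build?**

She should make the one-base mutant as planned, leave the donor alone, and use it to measure background.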